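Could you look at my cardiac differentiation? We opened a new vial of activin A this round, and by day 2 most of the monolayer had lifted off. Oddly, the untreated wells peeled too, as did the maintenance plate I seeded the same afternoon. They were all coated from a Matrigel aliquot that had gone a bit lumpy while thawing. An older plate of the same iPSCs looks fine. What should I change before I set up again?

Change the Matrigel. The untreated wells and maintenance plate peeled without seeing the new activin, and the older plate shows that the cells are fine. A lumpy aliquot has usually warmed enough to start gelling, so the protein stays in clumps and leaves a thin, patchy coat that gives way as the cells spread and pull on it.

Discard that aliquot and any plates coated from it. Thaw a new one on ice in the fridge, then dilute it in ice-cold DMEM/F12 using chilled tips and tubes. Use the lot's recommended dilution or your established one, typically around 1:50 to 1:100. Add about 1 ml per well of a six-well plate, leave it for an hour at room temperature or 37°C, and aspirate just before seeding so that it never dries. The solution should be smooth, with no strands or blobs under the microscope.

Reseed from the healthy older plate, with your usual ROCK inhibitor for the first day, and give the cells a normal passage if they have become overgrown. Coat an extra maintenance plate and watch it during the days before induction. If it holds, go ahead.

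If fresh Matrigel also fails, check what else that afternoon's plates shared. Make sure the plastic was tissue culture treated, then consider overlong dissociation or missing ROCK inhibitor, although those usually cause poor attachment by the next morning. If other aliquots also thaw lumpy on ice, the batch may have warmed during aliquoting or storage, so use a new bottle or Geltrex. Vitronectin is fine for keeping the stock going meanwhile.

Keep the new activin, but remember that this run didn't test its potency. Include wells at half, one and one and a half times your usual dose, alongside the old vial if any remains. Some cell death after activin is normal, so judge by whether a continuous layer remains underneath, and add medium gently down the wall.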